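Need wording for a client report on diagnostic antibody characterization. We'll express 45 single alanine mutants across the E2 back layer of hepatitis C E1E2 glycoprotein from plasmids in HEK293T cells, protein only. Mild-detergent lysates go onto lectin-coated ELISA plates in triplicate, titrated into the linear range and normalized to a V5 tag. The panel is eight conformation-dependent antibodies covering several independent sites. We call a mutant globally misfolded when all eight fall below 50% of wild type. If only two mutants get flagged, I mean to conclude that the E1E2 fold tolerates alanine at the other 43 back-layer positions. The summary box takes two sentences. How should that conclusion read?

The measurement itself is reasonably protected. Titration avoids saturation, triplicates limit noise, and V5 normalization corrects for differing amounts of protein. The antigen, however, comes from detergent lysates captured on lectin, whereas the proposed conclusion concerns the E1E2 fold in general. Does binding after extraction tell us how a membrane protein was folded beforehand? Not necessarily. Solubilization could change epitope exposure, and capture could enrich an unrepresentative fraction, to different degrees in different mutants. The V5 tag measures amount and would reveal neither effect.

One could not foresee from this that the back layer is especially sensitive to format. That has emerged only by experiment: many substitutions there that pass in lysate ELISA can look globally misfolded in fixed, permeabilized cells. The basis is limited, and why the assays disagree is unsettled. Repeating the panel by flow cytometry on unflagged mutants would expose the problem.

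With two flagged, the box should read: "Of 45 back-layer alanine mutants, 43 retained at least half of wild-type binding to one or more of eight conformation-dependent antibodies after solubilization and lectin capture. Whether the fold tolerates these substitutions remains open, as testing membrane-associated E1E2 could classify substantially more as globally misfolded."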